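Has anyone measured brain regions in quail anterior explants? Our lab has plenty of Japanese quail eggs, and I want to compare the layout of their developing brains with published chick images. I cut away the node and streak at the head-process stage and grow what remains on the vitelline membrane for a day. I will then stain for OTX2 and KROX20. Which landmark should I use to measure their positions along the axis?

Best answer: No landmark helps if the brain has turned over. In chick, loosely confined halves beside an open cut collide and grow back into it, often reversing the markers. You could mistake that for a species difference.

Remove yolk and saline, bring the cut sides together with an eyelash knife, and surround the explant closely with small membrane burns from a soldering iron at about 250°C. Verify contact and measure along the axis recorded before incubation. Transfer to quail is an assumption, so film a few to confirm healing and orientation.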